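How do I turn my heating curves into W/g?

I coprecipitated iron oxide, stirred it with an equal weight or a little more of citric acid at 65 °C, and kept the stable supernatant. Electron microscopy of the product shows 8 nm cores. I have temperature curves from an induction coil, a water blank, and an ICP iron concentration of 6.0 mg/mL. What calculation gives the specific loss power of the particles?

Best answer: Get a magnetometer measurement before dividing by anything. Warm citric acid etches iron oxide, often leaving about half the iron as complexes and tiny fragments. ICP counts these, but they barely heat, so your particles could look half as good as they are.

Seal a known volume V of your supernatant, freeze it at 250 K, and sweep to about 5 T. Subtract the water and holder, then extrapolate the straight high-field portion to zero field. Use that intercept, m₀, since the 5 T reading includes paramagnetic iron.

The magnetic oxide concentration is c = m₀/(σV), which comes out in mg/mL with SI inputs. For your cores, take σ ≈ 50 A·m²/kg. A bulk value would inflate the answer.

Multiply the sample's heat capacity by dT/dt, corrected for the blank and heat loss. Divide this power by c times the heated volume, expressed in grams.

Your ICP value provides the cross-check: F = 0.70c/6.0 is the fraction of iron that is magnetic. Report F, σ with its uncertainty, field amplitude and frequency.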